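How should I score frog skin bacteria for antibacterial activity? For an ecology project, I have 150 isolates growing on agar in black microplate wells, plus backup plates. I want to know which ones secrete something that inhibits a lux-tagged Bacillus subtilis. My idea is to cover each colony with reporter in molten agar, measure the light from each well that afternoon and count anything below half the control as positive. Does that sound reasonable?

The biggest improvement is to replace the molten agar with broth. Hydrophobic antibiotics seem to travel poorly through agar, so cells above a colony may die while those around the perimeter keep shining. Your reader cannot tell where the light originates, and even a thin circle of survivors can be far brighter than background.

Grow the reporter to an OD600 of 0.4, adjust it to 5 × 10^7 CFU/mL, dilute it 1:100 in nutrient broth and pipette 100 µL onto each colony. Keep triplicate plates humid at 30°C, and measure after one day and again after two.

Drop the 50% rule too, because nonproducers can push the light up or down unpredictably. Your cutoff should be the mean of reporter-free wells plus four times their standard deviation. Only readings at or below it count.

This approach has had limited validation, so try your Bacillus against known nonproducers and a hydrophobic-antibiotic producer first. Confirm positives independently, as competition or strong acid can also darken wells. Your final tally will omit weak producers.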